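It seems safe to a pollen analyst that whatever takes up the viability stain is a viable grain. However, little blebs, probably cytoplasm forced out of grains, stain too, and a particle counter adds them to the score.

Biofilm imaging has a matching weakness. When viruses break bacteria open, even strains that lack biofilm matrix can form dark masses, which are measured as biofilm. Neither method asks enough about what it has counted.

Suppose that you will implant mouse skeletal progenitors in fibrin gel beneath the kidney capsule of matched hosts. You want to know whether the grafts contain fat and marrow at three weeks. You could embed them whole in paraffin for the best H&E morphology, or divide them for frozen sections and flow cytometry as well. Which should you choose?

Empty circles and crowded cavities are as easy to imitate as grains and biofilms. In Matrigel bone grafts, vacuoles that are probably residual gel mimic fat even at eight weeks. Fibrin may or may not do this, but any such pockets would exaggerate fat, and lingering inflammation would exaggerate marrow. Divide the grafts and test both identities.

1. Set aside fresh and frozen tissue before paraffin processing removes the lipid.
2. Run perilipin and Oil Red O, with known fat handled identically.
3. Name vacuoles adipocytes only if they have perilipin rims and supporting lipid staining. Otherwise make no claim of fat.
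4. Before calling cavities marrow-like, look for blood precursors, megakaryocytes and sinusoids, and test the fresh tissue for lineage-negative, Sca-1-positive, c-Kit-positive progenitors.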